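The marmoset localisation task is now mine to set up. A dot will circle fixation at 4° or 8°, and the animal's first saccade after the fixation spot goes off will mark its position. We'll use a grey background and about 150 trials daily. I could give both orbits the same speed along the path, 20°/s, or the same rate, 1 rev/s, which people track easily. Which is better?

Easy tracking is evidence about attention, yet my measurement is a movement. A response can deteriorate under conditions that leave attention intact, and conditions matched for one may be unequal for the other.

At 1 rev/s my dots would travel at 25 and 50°/s. Human saccades would cover about 83% and 73% of the radius. With the cause unknown, I can only suspect this in marmosets, but I could end up claiming an eccentricity effect that came from speed.

I'll take the first option. Human undershoot starts well below the tracking limit and seems to follow linear speed, with about 20°/s preserving a gain (amplitude over radius) of 0.85. That means 0.8 rev/s at 4° and 0.4 at 8°. I'll pilot stationary dots and 10, 20 and 30°/s at both radii, keeping short saccades, then reset the ceiling from each animal's gain.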